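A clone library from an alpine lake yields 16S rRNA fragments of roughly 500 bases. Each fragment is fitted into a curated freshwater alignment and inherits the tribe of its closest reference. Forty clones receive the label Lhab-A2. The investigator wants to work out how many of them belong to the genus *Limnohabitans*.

Recently diverged genera differ at few sites, and fragments capture fewer still. A few misaligned reference bases can therefore outweigh the true signal. Labels drawn from that alignment inherit its errors, as does every bootstrap replicate. Lhab-A2 itself apparently combines *Limnohabitans* with *Polaromonas* relatives.

It follows that the references must be free to move, so remove their gaps and realign them with the clones. Misplaced references need their real relatives to join, so include every neighbouring genus. Ancestry does not depend on read length, so build near-full-length and trimmed trees, counting only clones supported within *Limnohabitans* in both.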